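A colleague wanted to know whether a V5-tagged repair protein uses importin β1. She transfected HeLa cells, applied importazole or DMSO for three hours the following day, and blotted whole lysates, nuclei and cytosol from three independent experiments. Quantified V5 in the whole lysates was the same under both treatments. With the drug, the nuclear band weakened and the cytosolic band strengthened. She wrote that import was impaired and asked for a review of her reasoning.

Bands like these arise when a cell's stock of tagged protein is divided between two fractions, so each band reflects both how much protein exists and where it sits. Reading a change as movement is safe when the stock stays constant.

With importazole, it does not always stay constant. Transiently expressed proteins can become scarcer within three hours, weakening even the cytosolic band. One then needs a non-nuclear protein with the same tag, and must show that nuclear loss outstrips the general decline. Evidence for this is limited and differs among labs, which is why the total should be measured in each system.

She has that measurement for the very protein in question, from the same experiments, and it did not change. There is no decline to correct for, so the ordinary analysis applies.

1. Confirm that the exposures are within the linear range, so that intensity reflects amount.
2. Check that lamin is confined to the nuclear fraction and GAPDH largely to the cytosol under both treatments. Leaky nuclei could imitate a shift.
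3. Subtract background, then divide nuclear V5 by lamin and cytosolic V5 by GAPDH.
4. Divide each drug value by its DMSO partner from the same experiment.
5. Plot all three experiments, looking for nuclear ratios consistently below one and cytosolic ratios at or above one. The percentage changes need not match, because the two pools may differ in size.
6. Show the whole-lysate blot beside the fractions, so that readers can see the steady total.

Provided the routine quality checks hold, her conclusion stands. The drug shifted the protein towards the cytosol, as expected if its import relies on importin β1. Co-immunoprecipitation with importin β1, or imaging of a mutant that binds it poorly, would add independent support, but she has no need to redesign this experiment.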